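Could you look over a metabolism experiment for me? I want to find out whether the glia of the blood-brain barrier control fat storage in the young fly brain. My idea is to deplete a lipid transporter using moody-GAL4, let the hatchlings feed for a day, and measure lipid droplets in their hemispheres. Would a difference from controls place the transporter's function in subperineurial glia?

It would leave two candidates. In such hemispheres, this driver marks nearly half the neuropil glia alongside most subperineurial glia. Working GAL4 in both is the likelier explanation, although lingering embryonic reporter or feeble expression could mark cells whose transporter is barely depleted.

Raise larvae carrying the driver and a nuclear reporter exactly as for the droplet assay. Stain for Repo, sort the glial nuclei of about ten hemispheres by position and shape, and then tally the labeled share of each subtype. If neuropil labeling is substantial, name both populations when you interpret the droplets.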